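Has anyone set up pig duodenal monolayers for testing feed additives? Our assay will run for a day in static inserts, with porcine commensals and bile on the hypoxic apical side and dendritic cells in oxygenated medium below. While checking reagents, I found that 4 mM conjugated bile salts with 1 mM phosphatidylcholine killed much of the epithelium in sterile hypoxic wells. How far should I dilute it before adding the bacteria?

Add the bacteria before deciding to dilute. Under hypoxia, bile and commensals can each destroy a monolayer yet spare it together, so your sterile wells may reject a usable dose. Test 0, 2, 4 and 8 mM, keeping your lipid ratio, with and without commensals in the full setup. Choose the dose nearest 4 mM whose inoculated wells match bile-free, sterile hypoxic controls, within replicate variation, on live/dead staining and Lucifer Yellow permeability. Single-component wells may fail. Evidence for this protection is thin, so confirm it for each pig and community.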